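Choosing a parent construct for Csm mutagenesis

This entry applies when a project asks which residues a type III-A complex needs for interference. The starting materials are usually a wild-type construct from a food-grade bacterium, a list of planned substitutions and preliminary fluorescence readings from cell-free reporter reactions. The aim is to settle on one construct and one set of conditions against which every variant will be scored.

1. Check when the reporter was added. Expressing Csm beforehand can remove its repression, even though this practice enhances Cascade's. If wild type cannot repress, damaging and harmless substitutions will look alike.
2. Establish the baseline with all plasmids introduced together, including 1 nM effector plasmid and 0.5 nM reporter. Follow fluorescence for 16 hours at 29°C.
3. Try several targets early in the transcript, because wild type may be ineffective at a late one. Exclude flanks complementary to the crRNA tag, which prevent Cas10 activation.
4. Score endpoints as (targeting − blank)/(nontargeting − blank), with plain mix as the blank. Confirm RNA specificity with a template-strand guide, which should score about one.
5. Build variants only after wild type represses across three independent experiments. Keep that guide and schedule so that scores are comparable. Repression alone cannot tell you whether RNA or DNA was cut.
6. Validate any timing change side by side on wild type, with matched nontargeting controls. Evidence for these defaults is sparse, and distant systems may differ.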